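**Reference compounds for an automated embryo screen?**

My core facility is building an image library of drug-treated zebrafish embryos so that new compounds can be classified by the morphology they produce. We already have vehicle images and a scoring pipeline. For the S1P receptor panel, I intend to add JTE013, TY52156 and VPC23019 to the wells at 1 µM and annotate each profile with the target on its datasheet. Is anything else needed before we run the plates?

Your annotations would come from mammalian receptors, while your wells contain fish. Any wrong annotation would then pass to every new compound that matches that profile.

In zebrafish embryos, the nominal S1PR3 antagonist TY52156 behaves as an S1pr1-selective drug at 100 µM. VPC23019, sold for S1PR1 and S1PR3, seems to cover S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. Expect 50 µM JTE013 to look like vehicle against S1pr2 overexpression, although other timings or readouts might reveal activity. Your planned dose is 50 to 100 times lower. Lower doses might work, but do not assume that they restore the datasheet selectivity.

The evidence is thin and includes no binding data, so qualify each reference yourself:

1. Check which receptors are expressed in the tissues your pipeline scores.
2. Overexpress each zebrafish receptor in its own batch by injecting mRNA into one-cell eggs. Starting amounts are 20 pg for s1pr2, 150–300 pg for s1pr1, and 300 pg each for s1pr3a and s1pr5a. Titrate to a consistent, scorable defect.
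3. Cross every batch with every drug and vehicle, treating from 5.5 to 24 hours after fertilization. Start at the higher concentrations above, and keep the combinations that the datasheets predict will be negative.
4. Divide affected embryos by total embryos in each condition. Annotate a drug and dose as selective only when that fraction falls, relative to vehicle, for a single receptor. Record which receptors you tested.
5. Confirm the resulting reference profile against a transient CRISPR knockout of that receptor.

Finally, an active drug can give a normal image. Neither TY52156 nor VPC23019 alone should disturb hindbrain capillaries between 29 and 48 hours. If you score those vessels, add control wells with 20 µM IWR-1 over that window. This Wnt inhibitor leaves most of the capillaries unperfused, and either antagonist should rescue their lumens.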